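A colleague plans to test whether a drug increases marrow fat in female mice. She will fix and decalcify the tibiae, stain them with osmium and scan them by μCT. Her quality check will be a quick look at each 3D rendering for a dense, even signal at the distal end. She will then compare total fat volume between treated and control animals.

Her quality check relies on the end that still looks fine when the proximal cortex has ruptured. Such bones read low for proximal and total fat, with no detectable distal loss, and can conceal even a strong drug effect.

Whatever their storage or shipping history, she should examine all the proximal cross-sections for a broken wall, blind to group, with the faint cortex made visible. She should then compare broken and intact bones above and below the tibia-fibula junction. The plan can go ahead, provided proximal and total conclusions come from intact bones.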